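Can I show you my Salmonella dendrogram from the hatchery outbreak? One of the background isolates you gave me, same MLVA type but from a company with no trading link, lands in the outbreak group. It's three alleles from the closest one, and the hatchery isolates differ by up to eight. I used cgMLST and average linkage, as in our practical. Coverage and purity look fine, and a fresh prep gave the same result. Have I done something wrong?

Your lab work looks sound, but average linkage (UPGMA) may be misplacing it. It assumes equal evolutionary rates, so a close outsider can join before a divergent true member. Three alleles alone can't settle membership.

Rebuild with neighbour joining, using assembly-based or combined allele calls. Add more background genomes and root on a more distant relative. Do the hatchery isolates form their own clade, sharing alleles this one lacks? So few core differences may not resolve it, so confirm either way with whole-genome MLST or SNPs.

It may really belong, since background only means that no link was known. Companies that never trade can share a breeder flock, feed mill or haulier, and some Salmonella clones, especially in Enteritidis, are widespread with very little variation.

Keep it in the tree and report it for now as closely related, with no known epidemiological link. Quote distances from the allele matrix, since your dendrogram shows averages. If many unrelated isolates sit equally close, a common clone is likely. If only this one stays inside the clade, check dates and suppliers for a shared source.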